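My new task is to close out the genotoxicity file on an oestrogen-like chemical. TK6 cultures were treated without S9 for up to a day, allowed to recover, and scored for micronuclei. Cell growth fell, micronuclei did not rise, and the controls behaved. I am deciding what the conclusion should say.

First I need a 48-hour treatment, then washout and about 23 hours in cytochalasin B, run beside the shorter schedules with time-matched controls. I will set its highest concentration separately, near 50% relative population doubling. With oestradiol itself, neither cytotoxicity nor recovery guarantees that one day of dosing reveals micronuclei, perhaps because stalled cells need longer to divide in its presence. Whether my chemical behaves likewise is unknown until I compare the schedules. I can conclude negative only if every one is valid and shows no response.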